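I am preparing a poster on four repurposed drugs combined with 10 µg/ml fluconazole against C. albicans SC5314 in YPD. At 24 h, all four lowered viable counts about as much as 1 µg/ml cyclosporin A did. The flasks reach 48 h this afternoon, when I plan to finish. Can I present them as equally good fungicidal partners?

Keep those flasks shaking until tomorrow. Partners that tie at 24 h can finish far apart, because some, including cyclosporin, can let survivors grow back.

Plate washed samples today and at 72 h on drug-free agar, using 100 µl undiluted plus a wide dilution series. Rank the drugs by how far log₁₀ CFU/ml has fallen between inoculation and 72 h, reserving "fungicidal" for three logs or more. Those below detection remain tied. This behavior is thinly documented, so show the full curves, including cyclosporin's, on your poster.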